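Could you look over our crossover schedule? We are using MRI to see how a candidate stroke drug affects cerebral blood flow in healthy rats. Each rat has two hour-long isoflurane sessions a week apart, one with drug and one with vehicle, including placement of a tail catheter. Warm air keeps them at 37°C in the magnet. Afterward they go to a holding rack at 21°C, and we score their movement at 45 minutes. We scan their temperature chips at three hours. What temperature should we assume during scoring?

A rat's temperature control can stay impaired after isoflurane has worn off, so readings in the magnet do not describe recovery. With skin vessels dilated and heat production low, your rats will probably lose 2–3°C on that rack. Assume about 34.5°C at scoring, on vehicle days too. By three hours, the dip may have largely passed. That estimate rests on sparse evidence from hypertensive rats after minor surgery, so I would verify it with this plan.

1. Pilot both treatments with MRI-compatible implants read every five minutes, and note the air temperature at the rack.
2. Keep cages half over a 37°C mat for about six hours after each session.
3. For every session, extract the minimum, its timing and the minutes below 36°C. Look at absolute values as well as paired differences, because a rat can be equally cold on both days.
4. Continue recording for 24 hours, and warm for longer if temperatures slip.

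Trust the movement scores once you have shown that the animals were normothermic during scoring.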